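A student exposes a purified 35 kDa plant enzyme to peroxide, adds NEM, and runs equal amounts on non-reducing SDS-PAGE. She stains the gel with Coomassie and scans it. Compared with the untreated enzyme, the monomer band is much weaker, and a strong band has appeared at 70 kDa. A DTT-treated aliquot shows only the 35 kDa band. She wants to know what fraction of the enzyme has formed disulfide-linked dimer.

Question 1. When does a fading monomer band exaggerate complex formation?

It does so when oxidation makes monomer harder to detect. On an immunoblot, a reversible modification may prevent antibody binding, leaving protein at monomer size unseen. The warning sign is that upper bands gain far less than the monomer loses. Measuring the distribution then calls for a diagonal gel, in which reduction follows separation.

Question 2. Does that concern apply to her measurement?

It does not, because she detected the enzyme with Coomassie. The dye needs no epitope, and cysteine oxidation has little effect on its binding. Oxidized monomer would still stain at 35 kDa, so she can use the gel she has.

Question 3. How should she calculate the answer?

She should subtract background and integrate the monomer band, M, and the dimer band, P, within the stain's linear range. The fraction of enzyme in dimers is P/(P + M). Staining follows protein mass, so she should not halve P. The collapse with DTT supports a disulfide linkage.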